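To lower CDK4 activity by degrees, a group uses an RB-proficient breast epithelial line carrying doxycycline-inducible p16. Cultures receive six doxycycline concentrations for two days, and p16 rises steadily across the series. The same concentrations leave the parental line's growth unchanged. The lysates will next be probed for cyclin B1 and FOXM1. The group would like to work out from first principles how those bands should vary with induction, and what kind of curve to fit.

Let g be the fraction of cells arrested in G1, L their marker content and H the higher average in cycling cells. Then:

signal = H(1 − g) + Lg = H − (H − L)g.

A drug that also reached CDK1 or CDK2 at high doses could require another term for marker-rich cells trapped in G2/M, producing a rebound. Here the inhibitor is p16, which binds CDK4 and CDK6 specifically and arrests these cells in G1. Induction simply raises g until it saturates, so fit the usual decline to a plateau.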